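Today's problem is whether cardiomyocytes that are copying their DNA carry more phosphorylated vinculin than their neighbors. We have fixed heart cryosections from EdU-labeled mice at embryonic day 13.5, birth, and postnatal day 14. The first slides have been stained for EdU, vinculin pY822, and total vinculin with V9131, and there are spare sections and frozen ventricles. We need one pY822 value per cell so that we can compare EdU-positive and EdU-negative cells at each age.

A fluorescence image arises wherever an antibody can reach its epitope, and the word "total" on the vial does not guarantee that it always can. In fixed developing mouse heart, V9131 labels adhesions, as does V4505. Most pY822, however, lies in cytoplasmic puncta that both monoclonals miss. Phosphorylation may change the protein's conformation and hide their epitopes, although that is unproven.

Now suppose you outline the vinculin staining and measure pY822 inside it. You will have discarded most of the signal before your EdU comparison even begins. So the decision that matters most is to measure the whole cell, outlined independently of vinculin.

Stain the spare sections for EdU and pY822, with alpha-actinin to identify cardiomyocytes and N-cadherin to mark junctions. Take single confocal planes at high magnification, keeping cell interiors in view. Display each channel, a merge, and insets running from cytoplasm to border.

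Next, establish that the puncta are real by removing the epitope. They disappear in newborn Y822F hearts, where the site cannot be phosphorylated. If you cannot obtain that tissue, phosphatase treatment and a second phospho-antibody provide weaker support.

Set thresholds from your negative controls, subtract background, and record mean pY822 intensity over each cardiomyocyte's entire area. That is the value to compare between EdU classes within each heart. For location, divide mean junctional intensity by mean cytoplasmic intensity. A value above one indicates junctional enrichment. Never treat a pixelwise ratio to V9131 as the fraction phosphorylated, since the channels report different pools.

Finally, use your ages as a check. Expect strong staining at embryonic day 13.5, plenty at birth, and little by day 14, with uninjured adult heart as another low reference. Run the frozen ventricles on a denaturing immunoblot, where the phospho-band divided by the total band should also fall with age.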